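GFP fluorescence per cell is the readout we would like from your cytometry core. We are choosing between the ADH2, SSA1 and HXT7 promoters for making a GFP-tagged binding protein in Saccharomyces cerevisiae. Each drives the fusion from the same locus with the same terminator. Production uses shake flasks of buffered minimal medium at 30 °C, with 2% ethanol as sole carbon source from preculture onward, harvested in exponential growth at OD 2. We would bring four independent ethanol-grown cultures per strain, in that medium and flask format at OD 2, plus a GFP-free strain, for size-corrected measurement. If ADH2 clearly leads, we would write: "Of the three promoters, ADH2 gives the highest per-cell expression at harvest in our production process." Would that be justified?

The main thing to establish is whether the cells we measure would be in the same state as the cells you harvest. ADH2 is strongly repressed by glucose, HXT7 responds to glucose level, and SSA1 responds to stress and growth phase, so a ranking could easily change between conditions. Your samples, however, share the production medium, carbon source, flask format and harvest density. With ethanol used from preculture onward, there is no late switch from glucose to catch at the wrong moment, and any ethanol evaporation or aeration effect belongs to your process too.

Next is whether fluorescence would track the amount of fusion fairly. GFP needs oxygen and time to mature, but cells growing exponentially on ethanol are necessarily respiring, and their doubling time of several hours is long compared with maturation of the usual GFP variants. The immature fraction should therefore be modest and similar across strains. All three make the same protein from the same locus with the same terminator, so intrinsic brightness and integration site cannot favor one promoter. Heavy expression could impair folding, but that would tend to shrink the strongest promoter's lead rather than create a false one.

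Autofluorescence in respiring yeast is covered by your GFP-free strain. Size correction guards against a strain looking brighter simply because its cells are larger or more heavily budded, and the same recorded events also give the uncorrected per-cell values. Four independent cultures per strain are enough to judge a clear lead against variation between cultures.

Finally, a promoter could win per cell yet slow growth enough to give less protein per flask per day. That would matter for a claim about productivity, but your sentence concerns only per-cell expression at harvest, among these three promoters, in this process.

So yes, if ADH2 clearly leads, the sentence would be justified. Please bring the cultures as planned.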